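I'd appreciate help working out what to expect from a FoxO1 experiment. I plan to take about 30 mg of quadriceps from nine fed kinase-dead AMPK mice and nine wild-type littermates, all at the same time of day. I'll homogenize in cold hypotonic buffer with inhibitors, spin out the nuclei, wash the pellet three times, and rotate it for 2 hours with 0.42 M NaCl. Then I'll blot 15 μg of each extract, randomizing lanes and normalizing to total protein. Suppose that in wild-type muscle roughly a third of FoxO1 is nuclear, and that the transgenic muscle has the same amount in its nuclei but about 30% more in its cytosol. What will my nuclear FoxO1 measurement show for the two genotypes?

Most of the FoxO1 in these muscles is cytosolic, and that is also the pool that differs between genotypes. Any cytosol left in the nuclear pellet would therefore push the transgenic value upward, so it is worth estimating how much would be needed to matter.

Call the wild-type nuclear amount 1 unit and the cytosolic amount 2. The transgenic muscle then has 1 nuclear and 2.6 cytosolic units. If 1% of the cytosol carried over, you would measure 1.020 against 1.026, a difference of about 0.6%. With 5% carryover, you would get 1.10 against 1.13, or about 3%. Even 10% carryover gives only a 5% difference. To create an apparent 15% increase, you would have to retain half of the cytosol.

Three washes should leave far less than that. As a rough estimate, if each spin leaves a tenth of the liquid behind, residual soluble cytosol falls well below 1%. Some trapping among myofibrils could raise that figure, but hardly to the level required. The resulting bias would be much smaller than the roughly 10–20% scatter you might expect between mice on a western blot.

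The 0.42 M NaCl step will release FoxO1 from the nuclei along with some myofibrillar protein, but it treats both genotypes alike. Equal loading and total-protein normalization should thus preserve the comparison, while matched feeding and collection time limit variation in FoxO1 shuttling.

Your nuclear FoxO1 signal should be essentially the same in the two groups, with a transgenic to wild-type ratio near 1.0 and overlapping individual values. The nuclear share of total FoxO1 does fall, from about 33% to 28%, but your blot measures the amount in the nuclear extract, which is unchanged. The extra 30% would appear if you blotted the cytosolic supernatant.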